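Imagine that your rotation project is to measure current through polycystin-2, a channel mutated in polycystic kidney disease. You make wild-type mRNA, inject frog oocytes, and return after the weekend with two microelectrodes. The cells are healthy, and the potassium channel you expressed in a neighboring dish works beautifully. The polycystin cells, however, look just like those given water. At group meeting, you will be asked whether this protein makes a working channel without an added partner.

Your answer should be that it is too early to tell. Two or three days suits many channels, but this one needs about a week. More RNA alone will not rescue you, because even ninety nanograms looks silent between days three and five. So inject ninety nanograms, keep plenty of spare oocytes, and come back on day seven. Leave calcium out of the sodium bath, since it shrinks the current.

Why so long? Slow buildup at the membrane is a reasonable guess. The recipe comes from just one laboratory, so verify it yourself. Your signal should exceed that of water-injected cells of the same age, and an equal amount of mRNA for the dominant-negative pore mutant D643K should suppress it.

Now, somebody will suggest saving time with the overactive mutant F604P. Consider what happens when you add polycystin-1 bearing a kappa signal peptide. Wild-type current roughly doubles and rectifies less. The mutant's inward current falls, and it rectifies more. You would save four days and get the regulation backward.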